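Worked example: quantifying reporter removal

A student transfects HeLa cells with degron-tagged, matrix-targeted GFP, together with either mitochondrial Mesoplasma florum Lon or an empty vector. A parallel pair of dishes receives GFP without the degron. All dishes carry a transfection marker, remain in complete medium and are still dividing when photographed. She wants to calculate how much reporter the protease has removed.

Such images record the balance between GFP import, dilution by growth and degradation. In ade2 yeast, this protease causes detectable loss only when adenine becomes scarce, so well-fed, dividing cultures can give false negatives. These cells are human, however, and human cells show partial loss without adenine withdrawal. The student can use her images as they stand.

She should subtract background, average the mitochondrial signal in transfected cells, and calculate loss as 1 − (protease mean ÷ empty-vector mean). Repeating the calculation for untagged GFP checks that the loss depends on the degron.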